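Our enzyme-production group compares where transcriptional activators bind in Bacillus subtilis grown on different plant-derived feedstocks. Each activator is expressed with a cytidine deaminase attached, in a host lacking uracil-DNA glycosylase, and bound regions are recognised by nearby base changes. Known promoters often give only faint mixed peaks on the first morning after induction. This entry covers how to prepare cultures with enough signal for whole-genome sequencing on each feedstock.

The usual first move is to subculture in inducer for several more days, expecting permanent mutations to pile up. Yet the edited share can top out early and then dwindle across promoters, most likely because less damaged cells overtake the rest. Once new editing is set aside, g generations at a fractional growth disadvantage s multiply the edited odds by 2^(−sg). A 25% disadvantage would halve them in just four generations.

1. **Check the construct.** Use a very active deaminase, a short linker and the end remote from the DNA-binding domain, since extra time will not rescue poor geometry.
2. **Restrict growth.** Add inducer to three separate cultures at an OD600 near 1.0, and make a fivefold dilution with new inducer every 12 hours. Some replication is needed to fix edits, but every doubling also permits competition.
3. **Find the peak on each feedstock.** Freeze cells at 6, 12, 18, 24, 36 and 48 hours, and measure the most edited base at several strong and weak known promoters by Sanger sequencing. Continue sampling if values are still rising. About 24 hours is a reasonable first guess, but it rests on limited evidence from another genus, and feedstocks alter growth.
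4. **Extract genomes from the peak samples.** A common late endpoint could make a difference in outgrowth look like a difference in binding.
5. **Filter the calls.** At around 100-fold coverage, accept C-to-T and G-to-A changes shared by the three cultures. Exclude those seen in the parent, empty-vector and deaminase-only strains, and question any that recur with unrelated regulators, as they are unlikely to be specific.
6. **Confirm the candidates.** Look for a motif up to 100 bases either way from promoter edits, and follow up with a binding assay. Editing percentages do not give binding strength, and a lack of edits does not show that the activator was absent.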